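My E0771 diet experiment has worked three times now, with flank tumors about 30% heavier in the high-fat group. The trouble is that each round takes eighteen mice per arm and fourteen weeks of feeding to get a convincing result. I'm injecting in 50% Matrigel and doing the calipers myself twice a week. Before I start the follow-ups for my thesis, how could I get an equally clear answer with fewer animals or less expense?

My best bet is to move from the flank to the fourth mammary fat pad. E0771 generally grows well there, and the surrounding fat is the tissue your diet changes, so the effect may be larger. Try 200,000 cells in 50 µL, injected through the skin under brief isoflurane, once your protocol covers it. The gain isn't guaranteed, since changing site can hide a host effect as well as reveal one. Pilot it with about eight mice per diet, keeping the Matrigel so that only the site changes substantially.

Nothing is wrong with your current experiment. Eighteen per arm is what an effect of about one standard deviation needs for 80% power. Cutting the standard deviation by a fifth brings that to about twelve, while raising the difference from 30% to 45% with the same scatter brings it to about nine.

Before buying mice, reanalyze your three rounds with a mixed model on log volume, accounting for mouse, cage and round. Then resample at ten, twelve and fourteen per arm to see whether growth curves beat final weight. They may not, since calipers are noisy through fat, but checking is free. Look for an injection order effect too. If later tumors are smaller, prepare smaller batches of cells, keep them cold and mixed, and alternate diets as you inject. Have someone else weigh coded tumors, since you can't be blind to an obese mouse.

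For cost, cage days probably matter most. If your records show that weights have separated well by eight to ten weeks, test that shorter lead-in separately, bearing in mind that females gain slowly and a weaker effect needs more mice. E0771 also takes without Matrigel, though dropping it saves comparatively little.

If the fat pad is no better, your flank result still stands. Keep that proven model and run several follow-ups against shared concurrent controls, banking tissue and serum from everything. Size those studies separately, because showing that a treatment abolishes the diet effect takes roughly twice as many mice per group.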